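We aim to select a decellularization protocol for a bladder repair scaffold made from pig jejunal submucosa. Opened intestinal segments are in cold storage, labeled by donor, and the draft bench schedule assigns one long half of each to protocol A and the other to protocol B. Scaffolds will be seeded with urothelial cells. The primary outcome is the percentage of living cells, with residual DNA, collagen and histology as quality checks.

Allocation will be amended before processing. Long halves can separate the tissue's smooth and wrinkled regions, leaving protocol inseparable from starting material even if all quality checks match. For endothelium, the smooth region's advantage can approach half the viability scale and overturn a detergent ranking. Evidence is sparse and may not transfer to urothelium, so we will estimate the effect ourselves and apply no borrowed correction.

After serosa removal, we will photograph and separate the regions, record thickness and native DNA, and randomize pieces from each donor's two regions to both protocols.

The primary analysis will use day-seven viability, because earlier rankings may not last. Replicate cultures will be averaged, and A minus B calculated for each donor within each region. Each region's mean difference will carry a 95% confidence interval based on the number of donors. We will pool regions only if these differences agree.

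Secondary analyses will estimate smooth minus wrinkled under each protocol and check the ranking against individual donors and cell spreading.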